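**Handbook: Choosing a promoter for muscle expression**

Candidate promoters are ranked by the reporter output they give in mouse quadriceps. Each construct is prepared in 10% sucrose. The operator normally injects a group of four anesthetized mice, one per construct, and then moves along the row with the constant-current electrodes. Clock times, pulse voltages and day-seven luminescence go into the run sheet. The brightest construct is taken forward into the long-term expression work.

Most people would average the luminescence by construct and pick the winner. That can reward whichever plasmid waited least. Sucrose strengthens the field by lowering conductance, but muscle erases the change within about five minutes, and even one minute can halve expression.

1. Determine baseline conductance, G = I/V, at the treatment settings, so that each muscle has a reference.
2. Ready the stimulator with roughly double the baseline voltage available, because the bolus resists current.
3. Inject one mouse and pulse within the bolus immediately, before touching the next. This protects the ranking more than any other step.
4. Log the interval and G_baseline/G_pulse, which approximates the relative field. A value of one or less calls for checking timing, placement and leakage.
5. Rank promoters only among muscles with matching intervals. Repeat older runs in which construct and waiting time varied together, since their effects cannot be separated.

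Evidence for the recovery rate is sparse. On a new rig, check conductance and expression in separate muscles at zero, one and five minutes.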